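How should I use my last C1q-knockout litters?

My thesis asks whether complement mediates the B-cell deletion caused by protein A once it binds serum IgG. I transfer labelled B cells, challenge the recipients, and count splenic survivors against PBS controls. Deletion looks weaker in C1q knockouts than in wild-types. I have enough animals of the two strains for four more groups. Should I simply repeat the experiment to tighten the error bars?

**Accepted answer:** A straight repeat would measure an ambiguous gap more precisely. Your knockouts may make different antibodies and hence less effective protein A complexes, which could produce the whole deficit. Even identical total IgG would leave that open, as some subclasses support deletion far better than others.

Spend the mice on both genotypes, with protein A or PBS, and give all four groups the same IgG.

Pre-bleed for totals and subclasses, then inject 1 mg of polyclonal human IgG intraperitoneally from a single lot. Don't swap in a monoclonal, because mice can die on challenge. Transfer pooled donor cells 24 hours later, challenge after another four hours, and harvest at 72 hours, confirming serum IgG.

For each genotype, deletion is 1 − (treated target recovery / mean PBS recovery). Put a confidence interval on the difference.

If the deficit remains, C1q is a more credible mediator. If it disappears, write "not required under these conditions". The supporting evidence is thin and extra IgG might conceal a partial role, so consider a submaximal challenge and acute complement depletion in wild-types later.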